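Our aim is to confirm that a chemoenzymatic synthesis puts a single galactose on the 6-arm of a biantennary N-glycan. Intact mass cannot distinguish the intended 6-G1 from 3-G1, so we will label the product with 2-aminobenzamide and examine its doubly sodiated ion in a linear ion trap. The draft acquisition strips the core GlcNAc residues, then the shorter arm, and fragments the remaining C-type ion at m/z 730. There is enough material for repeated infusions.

We will add a second acquisition that removes the shorter arm first and the core afterward. In the drafted order, correctly made 6-G1 loses 90 Da more readily than 60 Da. Treating that leading peak as the mark of a 1→3 linkage would condemn a successful synthesis, and comparison with the customary 1→6 ratio would suggest a side product.

Both acquisitions will use nanospray of 50 µM product with 50 µM NaCl in 50:50 water/methanol. The trap settings will be helium gas, 1 u isolation, 30–40% normalized collision energy, Q 0.25 and 30 ms activation.

The readout is the intensity ratio of m/z 670, 640 and 610. We will identify the product as 3-G1 only if 640 exceeds each other signal at least fivefold in both acquisitions. A result fitting neither isomer will prompt a search for same-mass fragments and calibration with authentic 6-G1 and 3-G1 before any mixture is reported. We will declare the intended structure confirmed if about 4:6:1 in the drafted order changes to about 5:3.5:1 in the added one.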